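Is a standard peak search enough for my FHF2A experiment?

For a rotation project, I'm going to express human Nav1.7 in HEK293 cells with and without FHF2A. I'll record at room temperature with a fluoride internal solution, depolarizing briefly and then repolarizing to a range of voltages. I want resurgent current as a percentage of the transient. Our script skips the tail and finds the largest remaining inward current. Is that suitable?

Yes, it is. A search like that goes wrong when another delayed current competes with the resurgent one. This happens with human Nav1.9 in HEK293 cells, where repolarization brings on a slow current that lasts at least a second, with or without FHFs. The script could then report resurgence in cells that have none. For that channel, you would measure the early hump and report the sustained current on its own.

You are expressing Nav1.7. With FHF2A it gives a small resurgent current that peaks roughly 10 ms into repolarization. That current decays and is absent without FHF2A, so the peak your script finds is the one you want. Sharing a host cell and pipette solution with the Nav1.9 experiment is no reason to borrow its narrow early interval, which might cut your peak off.

Subtract linear leak estimated where the channels are closed, and process both groups identically. Then take the peak after the tail, divide by the same cell's peak transient current, and multiply by 100. Keep the script as it is.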